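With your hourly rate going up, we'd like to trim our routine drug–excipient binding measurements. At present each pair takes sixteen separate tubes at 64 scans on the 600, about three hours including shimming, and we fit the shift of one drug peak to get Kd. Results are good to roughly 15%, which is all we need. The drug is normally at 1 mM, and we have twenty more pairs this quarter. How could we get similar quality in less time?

I'd use eight tubes at 16 scans, which should bring each pair down to a little over an hour and save you 35 to 40 hours this quarter. You currently spend about eleven minutes per tube, probably half of it on changing, equilibrating and shimming, so dropping tubes saves the most. Quartering the scans halves the signal-to-noise, but a sharp peak at 1 mM should still give an accurate position.

To keep your 15% precision:

- Place the points around the bend. Use drug alone plus excipient at roughly 0.25, 0.5, 1, 2, 4, 8 and 15 times the expected Kd, solubility permitting. If Kd is near or below 1 mM, cluster them around one equivalent and extend to five or ten.
- Fit all resolved, nonexchanging drug peaks to a shared Kd, since they are already in the spectrum. Fit each separately as a check, but don't average those values, because small or nearly linear shifts can give wild ones. Report the shared Kd with the spread between peaks, or separate values if large, saturating shifts disagree.
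- Make each series by mixing two solutions, both containing 1 mM drug and a shift reference at the same pH, with the top excipient concentration in one. Avoid DSS or TSP as an internal reference with cyclodextrins or micelles, which bind them.
- Use matched tubes and equal volumes, so you can tune once per series and run only a short gradient shim on each.

Before switching, refit three or four old datasets using only eight points, including a weak binder and one with small shifts. That costs no instrument time. If the values agree within your tolerance, run one known pair at 16 scans to confirm. For broad peaks or very small shift changes, fall back on ten tubes at 32 scans.

If a 400 is available at a lower rate, it should do just as well wherever your peaks are resolved, and an overnight sample changer run is worth asking about. Titrating into a single tube is useful when material is scarce, but rarely saves money, because you pay for the magnet while you pipette and mix.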